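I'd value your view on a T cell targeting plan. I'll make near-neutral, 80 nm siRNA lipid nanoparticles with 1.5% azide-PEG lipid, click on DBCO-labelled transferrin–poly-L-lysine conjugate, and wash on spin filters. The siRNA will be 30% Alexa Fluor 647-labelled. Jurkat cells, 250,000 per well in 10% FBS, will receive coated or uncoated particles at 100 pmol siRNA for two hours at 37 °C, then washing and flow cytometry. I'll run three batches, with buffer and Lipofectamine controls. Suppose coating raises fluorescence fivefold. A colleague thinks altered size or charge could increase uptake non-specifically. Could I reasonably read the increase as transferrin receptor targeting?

Your coating adds two things that can bind cells: transferrin and poly-L-lysine. Jurkat cells have plenty of transferrin receptor, so targeting is plausible. But poly-L-lysine is a strong polycation that sticks to negatively charged cell surfaces and promotes uptake without any specific receptor, and your uncoated particles lack both components.

To explain the result, that charge effect would have to raise fluorescence fivefold. Near-neutral, PEGylated particles associate poorly with T cells over two hours, so the baseline is low and a polycation could readily give that much or more. Serum will mask some charge, but you cannot count on it removing the effect. Transferrin alone would worry me much less, since it is slightly anionic and adds only modestly to the diameter. Poly-L-lysine can also bridge particles or serum proteins into aggregates, and spin filters may retain free conjugate along with the particles. Neither buffer nor Lipofectamine separates these effects from targeting.

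The readout adds a related risk. Flow cytometry counts Alexa Fluor 647 on the cell surface as well as inside, and cationic particles often survive ordinary washes. Surface binding could therefore account for much of the increase.

So I would not read the fivefold rise as receptor targeting. It shows increased cell association, and your colleague's explanation could account for all of it. Make a control particle with albumin–poly-L-lysine, matched for size and zeta potential, and compete the targeted particles with excess human holo-transferrin, roughly 1 mg/mL. The bovine transferrin in FBS binds the human receptor poorly and is no substitute. Add a heparin wash and a 4 °C comparison to estimate surface binding. If the transferrin particles beat the matched control and competition removes that advantage, you can attribute that portion to the receptor. Coupling DBCO-transferrin directly, without poly-L-lysine, would give you a cleaner test.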